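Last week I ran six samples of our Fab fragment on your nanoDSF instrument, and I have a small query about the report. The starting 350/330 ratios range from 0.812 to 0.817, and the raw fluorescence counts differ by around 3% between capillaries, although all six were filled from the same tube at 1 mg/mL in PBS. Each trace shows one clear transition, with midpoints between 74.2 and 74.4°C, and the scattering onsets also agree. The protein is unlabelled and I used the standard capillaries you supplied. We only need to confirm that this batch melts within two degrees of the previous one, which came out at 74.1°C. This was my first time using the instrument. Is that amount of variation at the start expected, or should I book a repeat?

That variation is entirely normal, and you don't need to book a repeat. Your midpoints of 74.2 to 74.4°C are within 0.3°C of the previous batch, so this one comfortably meets your two-degree criterion.

A 3% spread in raw counts is expected even from a single tube, because capillaries differ slightly in their dimensions and in how they sit on the tray. Those differences affect both wavelengths almost equally and largely cancel in the ratio, which is why your starting ratios differ by only about 0.6%. The matching scattering onsets are further reassurance, and one clear transition is common for a Fab, whose domains often unfold together.

For the report, give the mean and standard deviation of the six midpoints alongside the previous value of 74.1°C, and describe them as technical replicates. Record the concentration, buffer and heating rate, and keep these the same for future batches, since the apparent melting temperature of a protein that aggregates can depend on all three. Two or three capillaries per batch will be plenty next time.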